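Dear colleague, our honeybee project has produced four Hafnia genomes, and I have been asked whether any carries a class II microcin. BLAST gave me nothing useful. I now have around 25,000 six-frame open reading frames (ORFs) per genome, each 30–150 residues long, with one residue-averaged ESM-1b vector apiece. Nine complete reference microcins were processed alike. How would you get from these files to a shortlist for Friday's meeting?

Leave the vectors exactly as they are. For every reference q, score each ORF x by Manhattan distance, Σ|qᵢ − xᵢ|, and put the smallest first. Euclidean distance will also do, provided you don't unit-normalize, which makes it rank like cosine. Avoid the customary cosine search, because against a whole genome it can overlook a true microcin with all nine references.

Other groups' experience is mixed and the evidence is slim, so test this first. Seed one complete ORF set with your references and confirm that, self-matches aside, they reach each other's top five.

Next, plot 50 nearest distances per reference and pick ORFs that repeatedly take the top two places, with a gap behind them. Expect false leads. Keep those with a 15–18-residue double-glycine-type leader, hydrophobic −4, −7 and −12 positions, and roughly 12–26% glycine, especially beside a peptidase-containing ABC exporter and membrane fusion protein.

On Friday, call a genome "not detected" only if the control passed, and search it separately for that exporter, which would suggest something was missed.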